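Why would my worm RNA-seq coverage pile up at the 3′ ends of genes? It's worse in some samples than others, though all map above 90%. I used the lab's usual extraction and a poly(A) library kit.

Partly degraded RNA is the likeliest cause. Poly(A) selection keeps only the fragment attached to the tail, so breaks cost you 5′ coverage while the reads still map well.

Compare each sample's RIN or RQN with its gene body coverage in RSeQC. If the worst traces match the strongest bias, snap-freeze washed worms in TRIzol, break the cuticle quickly by bead beating or freeze-thaw cycles, and aim for a score above 8. If your lab's extraction starts with a warm detergent and proteinase K incubation, bead beat instead. That digest can degrade RNA without lowering yield, probably because nucleases stay active during slow lysis. If the RNA was intact, check for overheating or delays during poly(A) capture, and whether the kit uses oligo(dT) priming or deliberately sequences 3′ ends.

For irreplaceable degraded samples, use rRNA depletion with worm-compatible probes. The existing data will often support gene-level analysis with integrity as a covariate, provided the bias doesn't track treatment, but be wary of isoform comparisons.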